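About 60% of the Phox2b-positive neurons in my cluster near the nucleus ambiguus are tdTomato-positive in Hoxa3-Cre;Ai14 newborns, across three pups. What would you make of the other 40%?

My best bet is that the cluster has more than one origin, but check which line you have first. Hoxa3 knock-in Cre should cover roughly r5 and everything caudal, whereas the r5/r6 transgene, TgHoxa3-Cre, covers r5 and rostral r6 but misses caudal r6.

- With the transgene, the negatives could well come from caudal r6. Cross MafB-Cre, which covers all of r6, to Ai14. Near-complete labeling would suggest this, provided your neurons don't switch on MafB later.
- They may come from outside r5/r6. Facial motor neurons are Phox2b-positive and migrate caudally from r4, ending up just rostral to the ambiguus. With an r5/r6 driver, ambiguus neurons themselves should be largely negative, since they arise more caudally.
- Recombination may be mosaic. Suspect this if negatives are scattered among otherwise identical positive cells, especially if the fraction varies between pups.
- Scoring may miss some positives, although Ai14 is usually bright. Check confocal stacks for red signal around each Phox2b nucleus, adding anti-RFP if you used antigen retrieval.

The quickest test is to stain adjacent sections for Phox2b with Islet1 for motor neurons and TH for C1/A1 cells, then map the negatives in each pup. Grouping by position or marker favors a separate population. Check that an r5 population is almost fully labeled, though this only tests for mosaicism. The transgene's caudal edge may vary, so compare it with MafB-Cre at E11.5.

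If it remains ambiguous, an r4-specific Cre can test that origin directly. Meanwhile, report the 40% as unlabeled by Hoxa3-Cre, with caudal r6 untested if you used the transgene.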